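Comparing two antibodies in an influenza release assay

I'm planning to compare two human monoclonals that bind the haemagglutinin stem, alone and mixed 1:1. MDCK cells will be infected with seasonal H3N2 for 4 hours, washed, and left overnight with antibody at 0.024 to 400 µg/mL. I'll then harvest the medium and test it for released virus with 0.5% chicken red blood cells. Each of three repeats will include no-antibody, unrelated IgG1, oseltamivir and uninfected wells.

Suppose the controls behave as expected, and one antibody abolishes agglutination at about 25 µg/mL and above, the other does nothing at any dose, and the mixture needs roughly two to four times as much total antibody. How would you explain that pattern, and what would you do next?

Consider what the virus experiences. By four hours it has entered and fused, so the antibody arrives too late to stop that infection. Over the following hours, new haemagglutinin reaches the surface and is coated with antibody as virions bud. Stem-bound IgG can obstruct neighbouring neuraminidase or cross-link particles, leaving progeny tethered to the cell.

Any virion that escapes stays in antibody through harvest and meets the red cells still coated, so could it be present but invisible? That would require the antibody to block attachment or heavily aggregate virus at about 25 µg/mL. The receptor site sits on the head, well away from the stem, and stem antibodies characteristically lack haemagglutination-inhibiting activity. Masking is therefore unlikely.

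Progeny could also need a second round of infection to become detectable, in which case ordinary fusion inhibition would lower the signal. That matters with a low inoculum and trypsin present, but contributes little if most cells are infected at the outset.

The likeliest explanation is that one antibody inhibits release and the other is an inert partner. A 1:1 mixture contains half as much active antibody, so it should need twice the total. Your range suggests fourfold dilutions, in which case a twofold shift can easily read as fourfold, and there is no reason to infer antagonism. The inactive antibody may simply bind this H3 poorly, as many stem antibodies are specific for group 1 haemagglutinins.

Next, I would check that both bind infected cells, then titrate the active antibody in twofold steps with a fixed amount of its partner or the unrelated IgG1. Confirm reduced release by measuring viral RNA or nucleoprotein in the medium under single-cycle conditions, and spike antibody into harvested control virus as a cheap check on masking. A neuraminidase assay using intact virions and fetuin would then test the steric mechanism.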